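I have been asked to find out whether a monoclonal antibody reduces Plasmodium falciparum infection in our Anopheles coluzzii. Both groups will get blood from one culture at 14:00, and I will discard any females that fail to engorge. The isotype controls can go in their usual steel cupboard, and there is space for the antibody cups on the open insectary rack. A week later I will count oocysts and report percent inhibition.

A quick comparison could credit the antibody with blocking that really came from the rack. The cupboard is dark, and darkness from a few hours before the meal until next morning raises both oocyst prevalence and intensity. Feeding together and keeping engorged females won't protect me, because the difference appears even at the same hour with similar meal sizes.

So every cup gets three hours of darkness beforehand, foil during feeding, and about 18 hours in an opaque container, then the normal 12:12 cycle. If I need both locations, each will hold both groups, identically enclosed. I'll check temperature and humidity inside.

Over several feeds, I'll model prevalence as binomial and counts as negative binomial, with feed and cup as random effects. I'll report 100 × (1 − treated/control) for both, alongside the control values, looking for at least 50% prevalence and five oocysts per midgut.

The evidence for the lighting effect comes from one colony and parasite strain. To size it here, I can split each cohort between dark and lit cups in one incubator.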